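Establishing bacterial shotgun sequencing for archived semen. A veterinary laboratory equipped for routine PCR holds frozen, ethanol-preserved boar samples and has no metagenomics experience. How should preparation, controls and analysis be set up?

Start with a pilot of about ten samples, extracting in house and outsourcing library preparation and sequencing. The main obstacle is abundant pig DNA alongside few bacteria, so plan on host depletion with HostZERO. Bacteria can remain intact enough after ethanol to withstand its selective lysis and nuclease. Sperm may resist lysis and some bacteria may be lost, so extract each pilot sample with and without depletion.

Work in a hood away from PCR products. Pellet two portions, each equivalent to 0.5 to 1 mL of semen, at 16,000 × g for ten minutes, remove the ethanol thoroughly and wash with sterile PBS. Resuspend one in 200 µL of PBS for HostZERO, depleting before bead beating. For the other, use a bead-beating kit such as DNeasy PowerSoil Pro. Omit DTT, which releases more sperm DNA. Quantify by fluorometry, expecting low depleted yields, and screen with 16S and pig-specific qPCRs.

Each batch needs an extraction blank per kit and a diluted whole-cell mock community. Also include a library blank, semen spiked before preservation and, if available, the original ethanol and extender. Randomize samples across batches and sequence blanks even when DNA is undetectable, since kit contaminants such as Pseudomonadaceae can mimic enrichment.

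Request 20 to 30 million 150-base read pairs per sample. Trim with fastp, remove pig and human reads with Bowtie2, and classify with Kraken2 and Bracken, all available through Galaxy. Compare results with blanks, and confirm important species by checking for reads spread across their genomes.

Keep depletion if target reads per million rise and clearly exceed background, retaining undepleted portions for taxa and resistance genes it may reduce. Let the pilot's bacterial yield set the final depth. If it is below roughly 100,000 pairs per sample, 16S sequencing is usually better value for profiling, and targeted qPCR for known pathogens.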